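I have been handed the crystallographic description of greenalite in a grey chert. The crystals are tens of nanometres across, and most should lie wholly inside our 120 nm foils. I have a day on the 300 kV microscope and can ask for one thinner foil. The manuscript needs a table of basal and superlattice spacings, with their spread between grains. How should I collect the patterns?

I should hold the beam on each area until the quartz spots fade, and measure the pattern recorded afterwards, provided greenalite's own reflections survive. A buried crystal's first pattern can include quartz reflections and double-diffraction spots, which I might count as superlattice spots. Quartz is reported to drop out at 200 or 300 kV while greenalite keeps diffracting, in one chert at any rate. There is no fixed dose, so I need to find mine.

1. I will record anything we want from the quartz, since I cannot undo the damage. Any valence work comes first too, or gets fresh grains, because a steady pattern says too little about oxidation state.

2. I will pick a grain I can spare and tilt it until a low-dose pattern shows quartz spots, the 7.2 Å basal spacing and the roughly 23 Å superlattice. I need both spacings, as survival of the superlattice has not been demonstrated and it is the very thing I am describing.

3. I will take timed patterns at constant tilt and flux, repeating at gradually higher flux if quartz lingers. I will track only greenalite's own reflections. Double-diffraction spots leave with the quartz, so their loss does not indicate damage to the greenalite.

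4. If both spacings hold while quartz turns into a halo, that dose guides the other grains. If the reflections fade and a slight retilt fails to restore them, or spacings shift, new ones appear, or quartz never clears, I will drop the exposure.

5. I will back up the identification with both spacings and energy-dispersive X-ray spectra in a foil about 70 nm thick, choosing grains that reach both surfaces so quartz cannot inflate the silicon.

That foil also gives me grains for low-dose nanobeam diffraction if the test fails. I am requesting it today and giving the first hour of my session to the spare grain.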